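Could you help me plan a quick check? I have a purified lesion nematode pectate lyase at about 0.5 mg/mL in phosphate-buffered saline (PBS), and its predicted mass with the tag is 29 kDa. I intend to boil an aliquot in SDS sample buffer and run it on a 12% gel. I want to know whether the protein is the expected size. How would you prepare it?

Most people would load it straight from PBS, and here they would be right. PBS becomes a concern in leaf infiltration, where it can conceal a nematode pectate lyase's ability to macerate; that work calls for phosphate-free buffer near the enzyme's optimum. Your sample will be boiled in SDS, so its migration owes nothing to activity. Mix 6 µL with 2 µL of 4× reducing sample buffer, heat at 95 °C for five minutes, run beside a ladder, and stain with Coomassie. Keep the PBS and look for a band near 29 kDa.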